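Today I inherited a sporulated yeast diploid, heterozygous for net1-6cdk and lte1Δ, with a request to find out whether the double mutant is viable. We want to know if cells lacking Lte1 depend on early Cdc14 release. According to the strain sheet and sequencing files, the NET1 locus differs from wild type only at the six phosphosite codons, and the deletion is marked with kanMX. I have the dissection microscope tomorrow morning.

Most people would simply dissect and genotype. I would rebuild first if Net1 carried a tag, because net1-6cdk-TEV-9Myc reportedly worsens mitotic exit mutants that the untagged allele suppresses. That evidence is partly unpublished, but a tagged wild type could not rule out a joint effect of tag and mutation.

Here only the six codons differ, so that concern does not apply. I will dissect tomorrow, germinate at 23°C, score kanMX and sequence NET1. If doubles are viable, they should make up about a quarter of the spores.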